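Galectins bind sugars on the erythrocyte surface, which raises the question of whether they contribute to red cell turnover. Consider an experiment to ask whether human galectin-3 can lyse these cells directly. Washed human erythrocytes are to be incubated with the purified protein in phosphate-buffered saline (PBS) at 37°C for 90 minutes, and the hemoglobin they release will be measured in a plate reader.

Equaling PBS does not establish inactivity. Human erythrocytes are reported to lyse in this buffer alone, and by inference less with bovine serum albumin (BSA), so a galectin might lower background while adding lysis.

Run both baselines, matching BSA to the galectin's molarity. If they separate, take BSA as zero only when a second inert protein reproduces it. Otherwise, report both, titrate the galectin and test competing lactose, adding the sugar to the baselines as well. Pursue a borderline signal as direct lysis only if it increases with dose or lactose specifically reduces it.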